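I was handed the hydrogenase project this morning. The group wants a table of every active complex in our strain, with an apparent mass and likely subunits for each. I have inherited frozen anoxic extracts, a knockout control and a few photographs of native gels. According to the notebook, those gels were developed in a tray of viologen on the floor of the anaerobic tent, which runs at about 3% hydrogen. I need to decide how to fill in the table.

These pictures arise when enzyme in the gel takes electrons from dissolved hydrogen and passes them to a dye, which turns purple. A band therefore depends on the gas supply as well as the protein. Hydrogen also helps revive oxidized [NiFe] sites. Using 0.8 mM times the partial pressure in atmospheres, I get only 24 µM in that tray, against 800 µM under pure gas. Some complexes cope with so little and others may not stain at all, even major ones. I can't build the table from these photographs.

I'll start again with two Blue Native gels, kept cold and anoxic, with the knockout beside the parent. Our enzyme is scarce, so each lane gets 300 µg of protein. While still in the tent, I'll close one gel inside a gas-tight jar of anoxic buffer with 1 mM benzyl viologen, adding tetrazolium chloride for a permanent stain. Then comes the step that matters most. I'll flush the jar with 100% H2 at the vented gassing station and leave it under that gas, photographing through the wall until bands stop appearing.

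The second gel stays in tent gas with identical dye and timing. That will show which forms need plenty of hydrogen. It is also my own check, since the evidence for this effect is qualitative and covers just one enzyme.

Every band that the knockout lacks goes for mass spectrometry, including weak ones. I'll enter apparent masses first and then try sums of subunit masses, allowing multiple copies. Those assignments will be tentative, because complexes can overlap, small subunits get missed, and electrophoresis may create fragments. Before calling any missing band disassembly, I'll slice the lane and see whether its subunits have moved.

The caption should say that these forms can be active. Learning which work at cellular hydrogen levels would take lower pressures.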